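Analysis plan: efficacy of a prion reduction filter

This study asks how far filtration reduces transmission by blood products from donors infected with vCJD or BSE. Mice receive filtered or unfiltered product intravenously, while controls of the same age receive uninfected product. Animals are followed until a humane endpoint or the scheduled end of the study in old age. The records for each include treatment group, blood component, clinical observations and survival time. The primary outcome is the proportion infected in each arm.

Examine the spinal cord of every mouse by prion protein (PrP) immunohistochemistry, including controls and apparently well survivors. Blood exposure can leave deposits only in the cord, where blotting misses them. It can also cause transmissible illness without detectable abnormal PrP. Brain and spleen blots may therefore miss around half of neurologically affected mice. These forms are relatively commoner with plasma than buffy coat, so a filter might alter the presentation and seem better than it is.

1. Document limb and tail weakness before euthanasia.
2. Remove brain with brainstem, spleen, and whole cord with dorsal roots. Fix half the brain and spleen and freeze the rest. Give fixation priority for cervical, thoracic and lumbar cord, since lesions can be segmental, and freeze short pieces between levels.
3. Perform proteinase K western blots on brain and spleen. Immunostain all fixed tissues, for example with SAF-32, after validating pretreatment on positive and aged negative cord.
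4. Grade spongiform change and neuronal vacuolation blind on haematoxylin and eosin sections, by brain region and cord level. Derive thresholds from aged controls.
5. Assign "infected" for protease-resistant PrP or specific deposits anywhere, listing spinal-only and symptom-free cases separately. Assign "suspected" for unexplained neurological signs or above-threshold lesions alone. Reserve "no infection detected" for mice without signs, lesions or abnormal PrP. Otherwise negative mice lacking cord histology are "indeterminate".
6. Investigate suspected cases for other causes, using bioassay of frozen tissue where necessary. Negative PMCA or RT-QuIC amplification cannot clear them.
7. Compute efficacy as 1 − (filtered attack rate / unfiltered attack rate), with confidence intervals, for blot-positive, all infected, and infected plus suspected mice. A decline across these definitions suggests atypical breakthrough.

Evidence for these forms is limited and establishes neither any filter's performance nor their occurrence in people. Their frequency may differ with donor species, so measure it in the unfiltered arm.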